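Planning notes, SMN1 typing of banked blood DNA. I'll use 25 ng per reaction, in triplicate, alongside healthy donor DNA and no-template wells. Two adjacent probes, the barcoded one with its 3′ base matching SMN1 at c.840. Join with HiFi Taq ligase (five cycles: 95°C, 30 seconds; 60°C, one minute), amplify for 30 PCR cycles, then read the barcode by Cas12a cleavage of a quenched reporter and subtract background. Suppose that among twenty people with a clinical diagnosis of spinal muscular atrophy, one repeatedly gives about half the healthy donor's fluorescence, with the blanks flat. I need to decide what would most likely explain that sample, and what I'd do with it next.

Let's imagine we report that this person retains SMN1 and turn out to be wrong. What could our controls have missed? No-template wells contain no SMN2, so they cannot reveal ligation across its single mismatch, and PCR would amplify that product as readily as the correct one. But the other nineteen patients also carry SMN2, typically two to four copies. Assuming they read near background, misligation is small, and an extra copy or two could hardly lift one sample to half the donor's signal.

Next we work back to the banked tube. Contamination with normal DNA, or a swap with a carrier parent, would repeat in every replicate while leaving the blanks flat. Moreover, thirty PCR cycles and a finite reporter supply compress differences, and we have no reference locus, so half the fluorescence does not establish one copy. Even modest contamination could produce it. That deserves a fresh specimen, but it requires a handling error, which should be uncommon in a well-kept bank.

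Now we compare the biology. About 95% of people with SMN1-related disease lack the SMN1 c.840 base on both chromosomes. Most of the remainder have lost it on one and carry a small pathogenic variant elsewhere in the other copy. Our probes would ligate normally on that broken copy, and one such patient in twenty is about what we would expect.

Our likeliest explanation is therefore a compound heterozygote, with one deleted or converted allele and one carrying an intragenic variant. We should neither relabel this person as just a carrier nor discard the diagnosis. We confirm SMN1 and SMN2 copy numbers by MLPA or digital PCR, preferably on fresh blood, then sequence SMN1 using long-range PCR or long reads to distinguish it from SMN2, testing the parents if available. If thorough analysis finds no second defect, we investigate non-5q causes.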